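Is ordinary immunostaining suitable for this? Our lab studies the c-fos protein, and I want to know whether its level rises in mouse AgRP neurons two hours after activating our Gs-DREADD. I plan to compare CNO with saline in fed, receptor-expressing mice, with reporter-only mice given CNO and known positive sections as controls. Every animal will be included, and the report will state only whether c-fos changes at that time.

Yes, stain for c-fos. People get into trouble when they use it as a stand-in for Gs signalling. In these neurons, a functioning Gs-DREADD raises phosphorylated CREB at two hours with no detectable c-fos increase, so a blank stain can lead them to reject a good construct or drop responsive mice.

You are asking about the c-fos protein itself, and no verdict on the receptor hangs on the answer. Switching to phosphorylated CREB would answer a different question. You should expect little or no difference, but that is a legitimate result for you, and your positive sections will show whether the staining worked.

Process all groups together, keep the imaging settings fixed and score the slides blind. Calculate the percentage of tagged cells positive for c-fos in each mouse, adding nuclear intensity if you want a measure of level. Choose your numbers around the smallest increase that would matter to you, and report the difference with its confidence interval. Go ahead with the c-fos experiment as you have designed it.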